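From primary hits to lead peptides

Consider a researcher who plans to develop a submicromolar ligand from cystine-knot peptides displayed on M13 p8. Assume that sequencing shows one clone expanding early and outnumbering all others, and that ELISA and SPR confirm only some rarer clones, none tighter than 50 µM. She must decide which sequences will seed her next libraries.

A negative screen does not rule out a useful parent. An early, dominant clone can bind below the detection limit yet produce submicromolar descendants, a finding so far confined to one scaffold and target.

The deciding test is one round of panning, with and without target, using equal inputs of candidate and unmodified scaffold phage. If unamplified titers show target-dependent recovery exceeding the scaffold's, mature the candidate together with the strongest confirmed binder. Diversify their untouched loops on p8, refine the winners on p3, and select the lead by SPR of folded peptides.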